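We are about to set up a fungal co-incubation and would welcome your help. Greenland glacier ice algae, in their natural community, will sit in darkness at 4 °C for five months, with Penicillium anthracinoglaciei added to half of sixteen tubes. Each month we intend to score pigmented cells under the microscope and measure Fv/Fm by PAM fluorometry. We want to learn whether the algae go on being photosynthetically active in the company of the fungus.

Run a rapid light curve on every sample whose Fv/Fm you measure, starting the day you fill the tubes. That is what will answer your question.

Both of your planned measures can look reassuring when transport is undetectable. With or without added fungi, this community still returns an Fv/Fm of roughly 0.5 after five months at 4 °C, yet has no measurable photosystem II electron transport. In darkness with your fungus, most cells also stay pigmented. The ratio reports potential efficiency, and colour does not demonstrate electron flow.

At each visit, proceed as follows.

1. Keep the aliquot dark for a minimum of 5 minutes and take Fv/Fm.
2. Take that aliquot through nine 20-second exposures, rising from 0 to 3,480 µmol photons m⁻² s⁻¹. At each, record fluorescence F and the saturating-pulse maximum Fm′.
3. Convert the readings at each irradiance E using rETR = 0.5 × E × (Fm′ − F)/Fm′.
4. Find the maximum rate, rETRmax, and express it relative to that tube's initial value.

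Add a visit at three weeks. By then, in darkness, expect rETRmax to be falling but still measurable, while Fv/Fm holds or rises. The point at which transport vanishes has yet to be pinned down, so keep all your monthly visits.

When a curve comes out flat, read a filtered blank, along with active algae diluted until their raw fluorescence matches the sample's. This shows whether you could detect transport at that signal strength. Your first adjustments to try are more concentrated cells and milder light steps. A curve that stays flat does not prove death, so move a subsample to favourable conditions and test recovery before assigning the cells any fate.

Once transport is undetectable, do not use Fv/Fm to argue that one set of tubes is more active. Describe those tubes as retaining variable fluorescence, and reserve "active" for those with measurable transport.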